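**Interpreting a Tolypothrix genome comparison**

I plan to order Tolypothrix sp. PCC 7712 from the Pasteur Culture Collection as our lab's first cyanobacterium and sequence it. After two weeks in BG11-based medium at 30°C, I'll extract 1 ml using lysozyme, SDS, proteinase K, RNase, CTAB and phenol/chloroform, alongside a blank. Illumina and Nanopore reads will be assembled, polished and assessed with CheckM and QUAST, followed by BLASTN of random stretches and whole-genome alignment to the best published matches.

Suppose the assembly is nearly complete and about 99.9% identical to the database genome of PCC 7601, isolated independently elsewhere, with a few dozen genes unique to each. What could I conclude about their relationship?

The striking detail is 99.9% identity between independent isolates. That is far above the usual species boundary of about 95 to 96% average nucleotide identity, and close enough to make one ask whether PCC 7601 was sequenced by accident.

For that to happen, PCC 7601 cells or DNA would have to supply most of your cyanobacterial reads. This is your lab's first cyanobacterium, so there is no neighbouring culture or old extract to supply them. Trace carryover from reagents or a sequencing facility could not outweigh DNA from a grown culture and produce a nearly complete assembly supported by both platforms. Your blank also covers the extraction. A swap at the collection is a remote possibility, and the result fits it poorly, since resequencing the same strain should give an almost exact match. Across a genome of roughly 9 to 10 Mb, 0.1% amounts to something like 10,000 differences, and you would also have genes unique to each side. Contamination is not a credible explanation here.

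The similarity itself is biologically reasonable. Cyanobacteria disperse widely, and very close relatives can be collected far apart. Their names were largely assigned from morphology, so the fact that PCC 7601 also goes by Fremyella diplosiphon and Calothrix is no evidence of distance. Small differences in gene content are typical of such relatives, often involving plasmids, transposons or short insertions and deletions, although the exact count depends on assembly and annotation.

You could conclude that PCC 7712 and PCC 7601 are very closely related but distinct strains of the same species, with a recent common ancestor and nearly the same gene repertoire. The strain-specific genes and sequence variants are the natural candidates for explaining any differences in their physiology.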